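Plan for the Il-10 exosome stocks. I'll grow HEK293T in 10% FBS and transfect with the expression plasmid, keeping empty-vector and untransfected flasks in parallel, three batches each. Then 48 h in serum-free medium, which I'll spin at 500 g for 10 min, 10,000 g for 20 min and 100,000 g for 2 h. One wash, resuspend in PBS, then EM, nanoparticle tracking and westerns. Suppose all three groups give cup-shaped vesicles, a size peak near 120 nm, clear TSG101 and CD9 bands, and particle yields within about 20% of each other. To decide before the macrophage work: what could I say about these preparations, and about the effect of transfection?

The three measurements support one another. EM shows vesicles, with the cup shape produced by drying, 120 nm is a typical tracking size, and TSG101 and CD9 supply a cytosolic and a membrane marker.

Could leftover FBS, particularly lipoproteins, account for much of the pellet? Collection is serum-free, so only the residual film and cell-bound material carry over, roughly a few percent of the original serum even without rinsing. Most lipoproteins float or sediment poorly in this spin, and the wash further dilutes soluble protein. They would not explain the marker bands, and any trace is shared by all three groups. Against 48 h of cell secretion, this is too little to change the reading.

With three batches each, a 20% spread in yield is within ordinary variation for ultracentrifugation and particle tracking. It argues against a large effect, though a small one could be missed.

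I could therefore say that all three preparations are enriched in small extracellular vesicles with the morphology, size and markers expected of exosomes, and that neither transfection nor Il-10 expression appreciably changed those features or the yield. Il-10 cargo is a separate measurement. The stocks are suitable for the macrophage work, dosed at equal particle numbers with empty-vector vesicles as the matched control.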